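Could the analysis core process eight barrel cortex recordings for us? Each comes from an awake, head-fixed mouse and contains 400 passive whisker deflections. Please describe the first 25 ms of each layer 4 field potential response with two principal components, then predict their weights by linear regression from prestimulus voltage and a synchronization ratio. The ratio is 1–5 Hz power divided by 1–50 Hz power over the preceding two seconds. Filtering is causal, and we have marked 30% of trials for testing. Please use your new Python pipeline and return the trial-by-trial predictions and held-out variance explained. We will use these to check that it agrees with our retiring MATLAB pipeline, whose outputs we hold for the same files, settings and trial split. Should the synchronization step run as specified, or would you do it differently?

The purpose of this job is to compare two implementations, so any change to the synchronization measure has to be judged by its effect on that comparison. The MATLAB outputs already exist for these files, settings and trials. If the Python run used different bands or a different window, a disagreement could come from either the code or the method, and the check could no longer separate them.

A defect that made the predictions meaningless might still justify an objection. Leakage of the evoked response into its own predictors is the most serious candidate, but the window precedes the deflection, and causal filtering cannot carry later voltage backward in time. The window is also long enough for the calculation. Two seconds gives a frequency spacing of 0.5 Hz, so the 1–5 Hz estimate will be noisy but usable. Because the numerator band lies within the denominator band, the ratio stays between zero and one.

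The ratio is an imperfect description of cortical state. Movement can add low-frequency power, and closely spaced deflections could leave an earlier response inside the window. Slow drift could also make test trials resemble their training neighbors and flatter the variance explained. These would matter for a biological claim, but both pipelines receive identical samples and the same split, so none should make them disagree. Even weak predictions can be compared number for number.

Numerical conventions could produce harmless differences. Spectral routines in the two languages have different defaults for tapering and detrending, and the sign of a principal component is arbitrary. A flipped component would reverse its predicted weights while leaving the variance explained unchanged. The requested trial-by-trial outputs will make such differences easy to trace.

The synchronization step should run as specified on all eight recordings, with the MATLAB spectral settings entered explicitly and component signs aligned before comparison. Agreement close to numerical precision is expected if both implementations are correct, and a larger discrepancy would be just the kind of finding this exercise exists to produce.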